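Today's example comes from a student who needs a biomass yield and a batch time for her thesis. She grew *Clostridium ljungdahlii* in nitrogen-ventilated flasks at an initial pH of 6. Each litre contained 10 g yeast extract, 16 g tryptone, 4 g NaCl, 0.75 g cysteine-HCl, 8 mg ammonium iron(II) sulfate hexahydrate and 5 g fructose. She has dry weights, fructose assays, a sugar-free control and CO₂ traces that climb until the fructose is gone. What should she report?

You should hesitate when yeast extract and tryptone are this organism's only sources of iron. Its metabolic rate then levels off with sugar remaining, and even reproducible batches take about twice as long and make substantially less biomass.

But look at her recipe. That iron salt supplies 20 µM, enough for this much fructose, and her rate never levels off. So she can proceed normally. She subtracts the control's biomass gain from her culture's, divides by the fructose consumed, and reports the time from inoculation to sugar exhaustion, stating the medium alongside.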